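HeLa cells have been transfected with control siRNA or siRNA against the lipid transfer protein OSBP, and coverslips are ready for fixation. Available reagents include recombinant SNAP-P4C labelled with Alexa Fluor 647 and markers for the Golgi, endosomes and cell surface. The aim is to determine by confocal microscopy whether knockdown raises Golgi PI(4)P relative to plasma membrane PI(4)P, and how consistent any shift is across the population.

The endpoint is each cell's Golgi mean divided by its plasma membrane mean, both background-subtracted within marker masks. A single saponin stain supplies both, because this probe labels them simultaneously, along with endosomes. Borrowing the separate digitonin arm needed for antibodies would make that endpoint impossible.

1. Fix for 20 minutes at room temperature with 4% paraformaldehyde/0.2% glutaraldehyde in PBS, added at 37°C.
2. Rinse twice, then quench with 50 mM ammonium chloride for 20 minutes.
3. Wash on ice with 10 mM PIPES, 10 mM NaCl and 1 mM MgCl₂, pH 7.2.
4. Incubate on ice for 45–60 minutes in that buffer plus 0.5% saponin, 5% BSA and 500 nM probe.
5. Wash three times cold, then apply 2% paraformaldehyde for 10 minutes each on ice and at room temperature. Quench, rinse and mount.

Equal detection across compartments is unproven, so the ratio is comparative only. We will accept it if PI4KIIIβ-IN-10 lowers it and GSK-A1 raises it, each applied at 100 nM for 30 minutes.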